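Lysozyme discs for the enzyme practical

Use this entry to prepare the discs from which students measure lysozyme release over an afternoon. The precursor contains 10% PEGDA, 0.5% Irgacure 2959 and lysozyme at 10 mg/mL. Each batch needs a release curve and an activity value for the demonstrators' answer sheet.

1. Mix the enzyme directly into the precursor. Curing losses can overwhelm proteins present at tens of micrograms per millilitre, but should be a negligible fraction of this loading.
2. Cure at 365 nm for ten minutes, excluding oxygen because it inhibits setting.
3. Immerse in PBS and replace it at each sampling to maintain the gradient. Include blank discs, since leachables can affect protein assays.
4. Sum concentration times collected volume and divide by the mass cast to obtain fractional release.
5. Assay activity against fresh lysozyme, because mass alone does not establish function.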